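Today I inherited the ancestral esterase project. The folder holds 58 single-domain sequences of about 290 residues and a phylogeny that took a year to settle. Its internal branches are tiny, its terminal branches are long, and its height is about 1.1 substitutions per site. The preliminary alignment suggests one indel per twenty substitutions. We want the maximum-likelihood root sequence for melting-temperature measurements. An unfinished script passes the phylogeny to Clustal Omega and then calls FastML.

The alignment step needs changing. With this depth, shape and gap frequency, a correct guide tree can improve most Clustal Omega ancestors yet damage those near the root, which is the node we need. PAGAN shares this behaviour, and the reason is unknown.

My main alignment will come from MAFFT L-INS-i (`--localpair --maxiterate 1000`), which suits one domain and tends to recover roots better than phylogeny-aware programs do. The second will come from PRANK with our phylogeny, because PRANK gains from it at every depth. If the group insists on Clustal Omega, it should build its own guide tree.

Both alignments will go into FastML untrimmed, with marginal reconstruction, likelihood-based indels and our trusted tree. I will mark positions where the roots differ as uncertain. A root far beyond 290 residues would worry me. Separating homologous residues appears costlier than merging unrelated ones, probably because the surplus columns turn into ancestral residues.

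These rankings come from idealised simulations. If the choice is close, I will simulate esterases on our tree and see which pipeline best recovers the known root.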